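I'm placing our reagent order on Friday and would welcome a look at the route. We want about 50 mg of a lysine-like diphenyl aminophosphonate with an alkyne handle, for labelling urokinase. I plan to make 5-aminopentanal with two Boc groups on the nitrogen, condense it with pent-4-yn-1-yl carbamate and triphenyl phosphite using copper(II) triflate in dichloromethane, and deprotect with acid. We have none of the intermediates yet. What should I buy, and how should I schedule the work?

Order for a route through 5-azidopentanal. The doubly Boc-protected aldehyde gives 5% or less in this Birum-Oleksyszyn condensation, for reasons that have not been established. With the side-chain nitrogen carried as an azide, you can expect about 60–70% for the same step.

Keep the carbamate, phosphite and copper triflate on your list. Add 5-bromopentan-1-ol, sodium azide, Dess-Martin periodinane and polymer-supported triphenylphosphine, and make sure you have ether and THF. I would pass over phthalimide as an alternative, since bench experience suggests that removing it with hydrazine risks hydrolysing the phosphonate.

Small organic azides can explode. Keep each batch small, work behind a shield, and never distil the azido alcohol or aldehyde.

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours.
2. Extract the azido alcohol into ether and wash out the inorganic azide. Finish this before the material meets any dichloromethane, acid or copper, as these can form explosive or highly toxic compounds with leftover azide salt.
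3. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, starting at 0 °C and warming to room temperature. This gives 5-azidopentanal.
4. Stir the aldehyde with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Isolate the azido phosphonate.
5. Pilot the reduction on a small portion. Stir it with polymer-supported triphenylphosphine in THF for 72 hours at room temperature, provide water to hydrolyse the iminophosphorane, and filter off the resin.
6. Confirm by NMR and mass spectrometry that the amine has formed and that the alkyne and both phenyl esters survive, then reduce the remainder in the same way.

Allow about two weeks, including three days each for the pilot and the main reduction. On Friday, take the Boc reagents off the order and put the bromo alcohol and sodium azide in their place.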